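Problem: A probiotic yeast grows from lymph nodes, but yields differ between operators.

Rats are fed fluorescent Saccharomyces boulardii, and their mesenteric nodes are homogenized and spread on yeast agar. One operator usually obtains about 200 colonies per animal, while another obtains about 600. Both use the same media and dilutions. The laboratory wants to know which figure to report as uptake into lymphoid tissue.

Likely cause: Such counts arise from everything in the dissected piece, including yeast held in adjoining lymphatics or on the capsule. Operators may remove different amounts of this material, and even close trimming and rinsing are unlikely to clear it. Neither figure establishes uptake.

Remedy: Reserve matched nodes for microscopy, with adjacent tissue left on. Fix, cryoprotect and freeze them, then take 10 µm lengthwise sections at several levels. Label B220, CD3 and nuclei in colors distinct from the reporter. Use rats fed nonfluorescent yeast to judge background.

Image each section from margin to margin. Tally all intact yeast under four headings: surrounding tissue, capsule or subcapsular sinus, B-cell zone, and T-cell zone. For each rat, divide the sum of the last two tallies by the total. Continue plating the other nodes, and report support for live uptake only when growth is accompanied by yeast in those zones.

Limits: With bacteria, peripheral organisms can account for hundreds of colonies. That evidence is narrow, so use your tallies to measure the discrepancy for yeast.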